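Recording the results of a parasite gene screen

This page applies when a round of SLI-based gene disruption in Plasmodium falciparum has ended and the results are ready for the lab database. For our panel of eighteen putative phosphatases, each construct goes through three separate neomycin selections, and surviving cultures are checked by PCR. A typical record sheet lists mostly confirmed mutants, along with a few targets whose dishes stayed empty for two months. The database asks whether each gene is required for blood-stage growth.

1. Enter empty selections as "Undetermined (no integrants recovered)", never "likely essential". Construct and locus problems recur however often you select.
2. Allow for roughly one dispensable gene in six failing, or about three on this panel. Where relatives cover for each other, most failures may be dispensable. That rate is poorly established, so check it on known dispensable targets.
3. Change the entry only on independent genetic evidence, such as PCR-confirmed DiCre excision, because this shows what gene loss actually does. Enter "Essential" if proliferation stops and "Dispensable in vitro" if it continues.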